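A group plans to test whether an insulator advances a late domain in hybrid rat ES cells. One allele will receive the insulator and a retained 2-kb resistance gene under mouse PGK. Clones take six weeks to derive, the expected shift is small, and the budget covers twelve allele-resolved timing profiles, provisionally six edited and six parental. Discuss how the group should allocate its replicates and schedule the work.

Model answer. Edited and parental cells differ by two additions, one of which is an active gene. Replicates reduce random error, but they cannot separate causes that always travel together. If the marker advances replication, six profiles per group will merely lend confidence to a false claim about the insulator.

There is reason to suspect this. At one late locus in mouse ES cells, mouse PGK on a short marker advances timing, probably through transcriptional elongation. Human PGK does not, and is neutral at almost every other site examined. Whether rat cells behave alike needs checking.

The group should therefore change to sequence-verified human PGK before spending six weeks on clones. The transcript must be short, terminated and directed away from long genes, since human PGK also advances timing when driving a long one. Cassette-only clones should be derived in parallel, with four biological replicates each going to parental, cassette-only and insulator lines. Multi-fraction Repli-seq is preferable, because two fractions can miss small, late shifts. Profile the two controls first, and if they differ beyond replicate variation, excise or redesign the marker before profiling the insulator.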